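Myelin transcripts in an astrocyte preparation are easily mistaken for something new about astrocytes. When the cells come from young mouse forebrain on ACSA-2 antibody beads, however, many belong to the myelin-forming lineage, probably because some of these bind the antibody too.

Avid antigen uptake by dendritic cells can mislead in the same way. Mouse marrow cultures fed the growth factor FLT3L contain precursors that pass the same sorting criteria and take up far more. Passing a test of identity means little until you know what else in the sample can pass.

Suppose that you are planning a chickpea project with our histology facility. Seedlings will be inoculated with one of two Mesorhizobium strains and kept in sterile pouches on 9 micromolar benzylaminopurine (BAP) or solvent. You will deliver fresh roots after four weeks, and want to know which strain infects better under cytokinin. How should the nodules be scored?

Users generally reach for a single quick criterion, internal pinkness, although the treatment changes what is present to be scored. Anything new that satisfies a criterion is silently added to the intended class. Your counterpart to the myelin cells and precursors is the BAP-induced pseudonodule, and a strain that scarcely infects could look successful on the strength of organs it never entered.

At this dose and age, chickpea pseudonodules can be pink-centred and ringed by vascular bundles without any rhizobia. We therefore score infected cells, even in the pinkest specimens. Bring uninoculated BAP-treated roots as a negative reference, along with uninoculated solvent controls. We will embed structures in 3% agarose, cut central sections at 100 micrometres, and stain them with 0.05% toluidine blue at pH 4.4. Credit a strain only with structures whose centres contain large cells stained dark purple within.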